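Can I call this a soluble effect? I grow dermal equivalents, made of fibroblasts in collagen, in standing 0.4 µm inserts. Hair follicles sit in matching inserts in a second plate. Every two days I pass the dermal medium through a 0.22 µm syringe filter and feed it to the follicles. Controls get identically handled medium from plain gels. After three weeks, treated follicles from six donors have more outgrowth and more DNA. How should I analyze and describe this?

Yes, you can describe it as a contact-independent effect of conditioned medium, and an ordinary paired analysis will do.

Extra outgrowth becomes ambiguous when a living fibroblast tissue shares a well with the recipient for weeks. Fibroblasts can then turn up in the neighboring insert, despite fine membranes, and pass for the recipient's own cells. That rests on limited microscopy, and findings differ between labs, so anyone sharing wells should check their own recipients for a source-specific marker.

Your follicles are in a second plate and receive only filtered medium. The dermal cells have no shared surface to cross, and filtration removes those picked up by the pipette. You can go ahead without tracing cells.

1. Use outgrowth area as the main outcome if that was your original question, and treat DNA as supporting evidence. Measure the images with the treatment labels hidden.
2. Average the follicles within each well, then average the wells for each donor and condition. Follicles from one person are not independent biological replicates.
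3. Subtract each donor's control mean from that donor's treated mean. Plot all six differences. If they grow with the baseline value, work with logarithms instead.
4. Calculate the mean difference and the standard deviation of the differences, s. The 95% confidence interval is the mean ± 2.571 × s/√6. The corresponding paired t test has five degrees of freedom.
5. Repeat the calculation for DNA, and state how many independent batches of dermal medium you used.

If the interval supports an increase, write that medium conditioned by dermal equivalents increased follicle outgrowth without cell contact. The additional cells came from the follicles. Finding which change in the medium caused their growth would take a further experiment.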